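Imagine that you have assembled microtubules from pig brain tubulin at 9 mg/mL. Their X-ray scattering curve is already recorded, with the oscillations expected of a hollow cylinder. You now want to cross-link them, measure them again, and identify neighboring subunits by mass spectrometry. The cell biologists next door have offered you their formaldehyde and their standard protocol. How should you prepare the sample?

Decline the offer. The 1% formaldehyde that serves for cells can aggregate purified protein and disorder an assembly within ten minutes. Reach for BS³, an NHS ester that barely alters scattering at 1-10 mM for as long as an hour.

Make it fresh in amine-free buffer near pH 7.4, try 1 mM for 30 minutes, and stop with 20-50 mM Tris at pH 8. Sample several times, and let a denaturing gel show the gentlest adequate treatment. Should formaldehyde be essential, 0.1% buys you about 20 minutes, after which you quench with 500 mM Tris at pH 8.

Remember that free tubulin reacts too. Pellet an untreated aliquot, cross-link its supernatant identically, and subtract that signal at matching times. Now compare with your untreated curve. Have the oscillations blurred? Has intensity risen below a scattering vector of about 0.5 nm⁻¹? Either disqualifies the condition. Experience with filaments is thin, so always make this comparison. Mass spectrometry cannot substitute for it, because most links can look structurally sensible even in damaged material.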